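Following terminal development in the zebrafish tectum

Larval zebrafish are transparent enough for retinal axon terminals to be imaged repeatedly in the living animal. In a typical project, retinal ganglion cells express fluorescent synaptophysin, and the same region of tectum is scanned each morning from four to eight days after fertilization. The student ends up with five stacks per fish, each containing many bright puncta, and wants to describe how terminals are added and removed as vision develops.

The imaging interval determines which questions can be answered. Developing presynaptic puncta can travel along an axon, divide or fuse within minutes. When morning stacks are compared spot by spot, one relocated punctum is entered as both a removal and an addition. Restricting the analysis to big puncta is no safeguard, since they can also travel. If mobility declines with age, the error will even resemble stabilization.

Use the morning stacks for totals, which are unaffected by movement within the region. Relocate the same volume, count in 3D with constant settings, and divide count by volume. Express each change as a percentage of the earlier density, checking that brightness is stable and noting any tissue growth. Call the result net change, because equal addition and removal cancel.

To follow individuals, collect a stack every 30 seconds for up to half an hour at each age. Score movement, splitting and merging separately.

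This guidance rests on limited evidence from mouse cortex, so use these recordings to establish how far puncta move in your fish.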